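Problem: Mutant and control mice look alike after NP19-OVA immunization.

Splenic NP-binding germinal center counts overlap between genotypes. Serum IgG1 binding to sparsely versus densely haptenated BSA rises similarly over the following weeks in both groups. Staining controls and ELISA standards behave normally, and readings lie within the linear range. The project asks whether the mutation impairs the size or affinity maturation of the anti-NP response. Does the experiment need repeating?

No redesign is needed. Heavy haptenation causes trouble when the question concerns competition between specificities, because NP overwhelms OVA and dominance has little scope to grow. That question calls for lighter conjugates and probes for both targets.

Here the endpoints are the magnitude and maturation of the NP response itself, for which NP19-OVA is suitable. Compare cell counts and the sparse-to-dense ELISA binding ratio between genotypes as usual, treating each mouse as one observation. Report no detectable impairment, with confidence intervals showing how large a defect remains possible.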